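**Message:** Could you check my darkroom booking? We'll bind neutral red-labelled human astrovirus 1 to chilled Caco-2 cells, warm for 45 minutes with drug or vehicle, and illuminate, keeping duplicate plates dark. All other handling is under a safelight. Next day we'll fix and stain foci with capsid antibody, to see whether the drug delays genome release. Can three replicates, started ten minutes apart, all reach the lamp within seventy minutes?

**Reply:** Stray light is the obvious concern, but your safelight covers that.

A single cutoff also has to suit whatever ends the interval, because different stopping methods can give different half-times. Neutralizing serum stretches this virus's apparent half-time to about two hours, perhaps by impeding ongoing entry, so a 45-minute cutoff would leave sparse controls.

For that to happen, antibody must meet virus during infection. Yours arrives after fixation. Light is your stop, and genome release measured that way is half complete at about 43 minutes.

Keep the booking. Start at 0, 10 and 20 minutes, illuminate at 45, 55 and 65, and divide each count by its dark duplicate.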